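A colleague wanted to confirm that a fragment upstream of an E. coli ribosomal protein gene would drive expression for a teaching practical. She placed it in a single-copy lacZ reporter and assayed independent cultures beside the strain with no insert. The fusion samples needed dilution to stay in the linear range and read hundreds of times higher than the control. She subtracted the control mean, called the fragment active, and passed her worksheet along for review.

The signal is hundreds of times the control, and that settles the choice of baseline. Her subtraction is appropriate.

A reviewer should hesitate when a fusion reads within a few-fold of the empty reporter. Inserting DNA can shift the background itself, for example by reducing transcription arriving from upstream, and that shift can be as large as a weak promoter's entire output. In that range, one compares the fragment with a copy whose −10 elements have been inactivated by point mutations.

Her measurement is far outside that range. The control amounts to less than one percent of the signal. Whether the insert abolished the background or doubled it, her estimate would move by less than one percent, and the conclusion would stand. Building mutants would add work without changing her decision.

She should report the fusion mean minus the control mean, with a standard error equal to the square root of the sum of their squared standard errors. The worksheet is approved, and the construct can go into the practical.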